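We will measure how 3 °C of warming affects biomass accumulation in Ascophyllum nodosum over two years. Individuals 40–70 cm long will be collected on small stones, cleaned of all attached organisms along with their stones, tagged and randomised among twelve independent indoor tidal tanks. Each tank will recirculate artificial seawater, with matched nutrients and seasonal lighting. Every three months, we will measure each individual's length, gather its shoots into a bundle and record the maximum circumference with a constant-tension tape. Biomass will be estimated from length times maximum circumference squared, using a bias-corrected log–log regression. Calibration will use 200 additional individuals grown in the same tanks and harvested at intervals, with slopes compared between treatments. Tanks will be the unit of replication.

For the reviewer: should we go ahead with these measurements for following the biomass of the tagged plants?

Length times circumference squared approximates the volume of the bundled plant, which suits a species that adds much of its mass as side branches and new basal shoots. The method would mislead if the tape enclosed something other than the tagged plant, or if warming changed the mass contained in a bundle of a given size.

Foreign material is unlikely to matter. Epiphytes and mussels could inflate girth on a shore, but both plants and stones are cleaned here, and artificial seawater offers little opportunity for recolonisation. Gametes released in the recirculating tanks could produce recruits on the stones, but young Ascophyllum grows so slowly that they should fall well short of the widest part of a 40 to 70 cm plant within two years.

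Some new tissue will become receptacles, which swell and are then shed, and some will be lost through breakage or surface sloughing. These losses would undermine an estimate of total production, but they properly count against biomass accumulation. Faster decay of shed tissue could fertilise the warm tanks, although matching nutrients addresses that. Warming may also shift the timing of reproduction, but two years of quarterly measurements should help distinguish a seasonal offset from a sustained difference.

The most plausible bias is that warmed plants put different proportions of their growth into air bladders, watery receptacles and dense axes. An equation borrowed from a field population would miss this. Here, however, the calibration plants share the tanks and are harvested through the experiment, so they should undergo the same changes as the tagged plants. About 100 per treatment should reveal a substantial divergence. A uniform change in mass per unit volume would move the intercept and leave the slope alone, which the same data can show.

The remaining errors are well handled. Constant tension limits differences in compression, the bias correction deals with conversion from logarithms, and individual scatter will partly average out within tanks, which are correctly treated as the replicates.

I am fairly confident that these measurements will follow biomass well, and I recommend going ahead, comparing intercepts as well as slopes in the planned calibration.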